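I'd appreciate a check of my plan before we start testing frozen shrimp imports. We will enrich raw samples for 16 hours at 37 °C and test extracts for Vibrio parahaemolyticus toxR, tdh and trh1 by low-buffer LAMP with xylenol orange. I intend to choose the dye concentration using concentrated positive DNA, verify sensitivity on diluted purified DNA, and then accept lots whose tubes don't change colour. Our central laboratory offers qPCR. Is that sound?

Tuning the dye on strong positives is the natural first move, but it won't make those negatives safe. A trh1 set can look fine on purified DNA and still amplify without clear colour in spiked, autoclaved shrimp, while other targets read correctly. The sensitivity gap can approach a thousandfold there, though you shouldn't assume that figure for raw imports.

Set aside a day or two for the following work.

1. For each gene, seed replicate portions of target-free shrimp with a strain carrying it, covering 1 to 10,000 CFU per 2.5 g in tenfold increments. Include unseeded portions.
2. Apply your 16-hour enrichment and usual extraction.
3. Read the colours, send those very extracts for qPCR, and compare limits for each gene.

If a gene makes product without colour, try incubating for 90 minutes instead of 75. That remedy is unproven, so recheck its limit and negative controls.

Hold colour-negative lots for qPCR whenever a gene falls short or has yet to match qPCR on both seeded and naturally contaminated shrimp.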